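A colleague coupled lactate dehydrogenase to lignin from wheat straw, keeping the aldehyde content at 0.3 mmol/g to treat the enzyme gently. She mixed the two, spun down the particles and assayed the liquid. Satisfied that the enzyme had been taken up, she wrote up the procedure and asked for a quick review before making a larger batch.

Raise the aldehyde content to about 1.5 mmol/g before scaling up, or give the lignin a hydrophilic coating. Sparse groups can cost most of the activity, probably because bare hydrophobic lignin harms enzymes more than extra linkages do. Uptake cannot reveal that loss. Quench some carrier with sodium borohydride and then add enzyme, since binding that persists indicates background adsorption. The evidence on density is narrow, so compare the old and new carriers at matched loading and contact time, and keep whichever gives more activity per gram of washed solid.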